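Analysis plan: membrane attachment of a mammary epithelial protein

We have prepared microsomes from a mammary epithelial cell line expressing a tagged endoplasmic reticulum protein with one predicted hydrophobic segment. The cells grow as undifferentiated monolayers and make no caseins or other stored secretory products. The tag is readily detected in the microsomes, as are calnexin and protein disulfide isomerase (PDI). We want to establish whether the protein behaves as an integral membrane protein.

We will use conventional carbonate extraction. Carbonate can overstate membrane association in the casein-filled organelles of lactating tissue, where some luminal protein survives extraction and floats with the membranes. Our cells make no caseins and store no comparable cargo, so there are no micelles to disperse and no reason to change the usual assay.

1. We will divide each preparation into matched aliquots of 100 µg protein, reserving one as input. All handling will be at 4°C with protease inhibitors.
2. One aliquot will be diluted at least twentyfold in fresh 100 mM sodium carbonate at pH 11.2, which opens vesicles and releases luminal and most peripheral proteins. A control will receive neutral isotonic buffer.
3. After 30 minutes on ice, both will be centrifuged at 110,000 g for one hour, and the supernatants will be saved.
4. Each pellet will be washed in its own treatment solution and centrifuged again to remove carried-over liquid.
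5. Supernatants and washes will be precipitated with trichloroacetic acid. These precipitates and the membrane pellets will be dissolved in equal volumes of sample buffer.
6. Equivalent proportions of input and every fraction will be blotted for the tag, calnexin and PDI, with signals kept within the linear range.
7. We will accept a run if carbonate releases PDI while calnexin stays in the pellet. Both markers should mainly sediment in the neutral control.
8. The retained share will be calculated as pellet signal divided by the sum of pellet, supernatant and wash signals. We will check that sum against the input and report each independent preparation.

If the protein stays with calnexin, we will describe it as carbonate-resistant, consistent with membrane integration. If it leaves with PDI, we will regard it as probably luminal or peripheral, bearing in mind that weakly hydrophobic membrane segments can also be extracted.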